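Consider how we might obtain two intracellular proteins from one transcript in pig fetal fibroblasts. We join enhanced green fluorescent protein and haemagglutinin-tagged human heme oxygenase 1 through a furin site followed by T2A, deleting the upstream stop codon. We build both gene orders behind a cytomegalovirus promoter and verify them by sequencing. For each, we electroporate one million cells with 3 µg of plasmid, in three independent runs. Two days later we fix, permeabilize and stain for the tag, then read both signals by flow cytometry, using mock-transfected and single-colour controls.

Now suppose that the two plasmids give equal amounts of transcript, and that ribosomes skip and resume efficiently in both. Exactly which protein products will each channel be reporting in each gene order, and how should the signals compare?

Equal synthesis gives equal signals only if both orders make equivalent proteins, and yours do not. Furin works in the secretory pathway, so it cannot trim a cytosolic linker. The upstream protein keeps the furin site and about 17 T2A residues, while the downstream protein gains an N-terminal proline.

That extension need not affect both proteins alike. EGFP usually tolerates it, but HO-1 anchors in the endoplasmic reticulum through its extreme C terminus, so an added tail could alter insertion and turnover. Even if that tail reaches the ER lumen, it should meet little active furin.

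With EGFP first, green reports EGFP–furin site–2A, and the HA channel reports proline-led, tagged HO-1. With HO-1 first, the HA channel reports tagged HO-1–furin site–2A, whether correctly anchored or not, and green reports Pro-EGFP. Any rare unskipped fusion registers in both channels.

Expect the signals to correlate across cells in each order, with roughly equimolar synthesis, but not necessarily to match between orders after two days of accumulation. Green is likelier to be similar, while HA could be lower with HO-1 first, although that needs measuring. Compare each channel only with itself, and check product sizes and stability by immunoblot with a cycloheximide chase before attributing any difference to translation.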